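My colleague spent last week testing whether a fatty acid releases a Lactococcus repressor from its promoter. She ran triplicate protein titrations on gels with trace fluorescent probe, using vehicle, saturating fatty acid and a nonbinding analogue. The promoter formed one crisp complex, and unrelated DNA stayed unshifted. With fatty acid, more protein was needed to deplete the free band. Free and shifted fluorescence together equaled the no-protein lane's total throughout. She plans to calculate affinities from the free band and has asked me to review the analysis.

Compare the signal recovered in each lane with the input first, because that determines whether the free band can stand in for binding. It cannot do so when some probe is caught in nonspecific precipitate, either lodged in the wells or lost before loading. A ligand that prevents precipitation then frees DNA without necessarily changing affinity. Here, the two bands already account for all the probe across the titrations. There is no appreciable insoluble pool, and every gain in free DNA is a loss from the complex. The unshifted control DNA also shows that binding is specific. Her plan is sound, and she can proceed as follows.

1. Subtract local background from each free band, using the same box size throughout and a scan without saturated pixels.

2. Divide each value by the signal in that gel's no-protein lane to obtain the free fraction, F. The bound fraction is 1 − F.

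3. Plot the bound fraction against protein concentration, P, for each condition. Provided the probe concentration is well below Kd, fit bound fraction = P/(Kd + P). If the curves are clearly steeper than this model allows, use a cooperative model and report the half-saturation concentration. State whether P refers to monomers or dimers.

4. Fit each replicate separately, so that the uncertainty reflects variation between experiments. If the fatty acid curve never approaches saturation, report a lower bound for its Kd.

5. Divide Kd with fatty acid by Kd with vehicle, and calculate the same ratio for the analogue. Conclude that binding is weakened if the fatty acid's effect clearly exceeds both replicate variation and the analogue's effect.

She should describe the values as apparent affinities under her buffer and gel conditions, as is usual for this assay. Nothing in these data calls for pelleting tests or a new buffer, and she can finish the analysis with the gels she has.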